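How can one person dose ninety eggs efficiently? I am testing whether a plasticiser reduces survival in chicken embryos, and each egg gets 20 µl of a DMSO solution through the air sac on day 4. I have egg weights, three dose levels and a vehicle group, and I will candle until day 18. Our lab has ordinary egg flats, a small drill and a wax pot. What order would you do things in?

Most people would inject a whole flat and then seal it, but that leaves dosed eggs standing blunt end up, and just a few minutes of this reportedly raises mortality. The young embryo floats directly under the air sac, where it probably encounters concentrated solvent.

Finish each egg before starting another. With hot wax and labels ready, disinfect, drill, place the dose on the intact inner membrane, seal, and **lay the egg on its side within seconds**. Randomise the eggs and alternate groups so that delays cannot mimic toxicity. Keep them horizontal in the incubator too, at 37.5°C and 60% humidity, turning every six hours.

This advice rests on bench experience without controlled testing, so try some vehicle-injected eggs alongside uninjected ones first. If you lose far more than a tenth of the vehicle eggs by day 18, look for delays and punctured membranes before reducing the volume. If the plasticiser seems inactive, measure tissue levels at each dose to confirm that it got in.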